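Culturing mouse droppings is meant to track how long bacteria survive in the intestine. Yet animals with weeks of negative cultures can still harbour them, for reasons that remain unknown. More generally, a method that needs its target to do something further, here to leave the body, can underestimate it.

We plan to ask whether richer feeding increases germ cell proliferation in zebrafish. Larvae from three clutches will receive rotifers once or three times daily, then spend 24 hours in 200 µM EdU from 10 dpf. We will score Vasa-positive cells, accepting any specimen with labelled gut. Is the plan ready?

Our targets must also do something further, and any that don't will be overlooked. The parts match in logic only:

- Surviving bacteria correspond to dividing germ cells.
- Appearing in droppings corresponds to incorporating EdU.
- Apparent loss corresponds to apparent quiescence, which could hide a feeding effect.

Revise the plan. Neither labelled gut nor labelled gonadal soma validates the assay, because multiplying germ cells can stay blank at this age. Poor incorporation is suspected, and the failure isn't seen everywhere, so test EdU against rising germ cell counts in your stock. Compare diets using phospho-histone H3 with tyramide amplification, counting Vasa-positive cells stained throughout the nucleus. Match stages closely, since this index can roughly triple between 8 and 10 dpf.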